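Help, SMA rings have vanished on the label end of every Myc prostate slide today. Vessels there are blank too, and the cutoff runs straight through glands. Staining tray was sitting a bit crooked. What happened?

The crooked tray almost certainly let a reagent drain away from the label end, leaving that tissue uncovered or dry. Vessel walls are your internal positive control for SMA, and real loss wouldn't cut straight through glands at the same position on every slide. Don't score those areas as invasion.

Level the tray in both directions, checking with a spirit level or a puddle of buffer on a blank slide. Then stain spare sections in a closed, humid chamber, with a hydrophobic barrier a few millimetres clear of the tissue and enough reagent to cover it generously, usually 150 to 300 microlitres. Check coverage partway through each incubation. Try two slides first, and if vessels stain from end to end, repeat the batch with the same antibody dilution.

If the line persists, check the fluid depth in your retrieval and dewaxing baths, since the label end is uppermost in a rack and is exposed first. Weak or patchy haematoxylin in the same zone points towards dewaxing, so refresh and top up the xylene and alcohols. With a normal counterstain, suspect retrieval buffer boiling down and fill it well above the tissue.

If sections are scarce, you can soak off the coverslips and restain, but dried tissue often stains unevenly, so use fresh cuts for anything you plan to count.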